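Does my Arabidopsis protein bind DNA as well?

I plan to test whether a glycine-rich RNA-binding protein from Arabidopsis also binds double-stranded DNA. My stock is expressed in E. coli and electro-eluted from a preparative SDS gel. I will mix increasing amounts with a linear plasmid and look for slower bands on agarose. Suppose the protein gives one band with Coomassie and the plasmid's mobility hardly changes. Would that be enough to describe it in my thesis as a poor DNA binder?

Not yet, because your stock may contain bacterial RNA, and a Coomassie gel won't tell you. Human coilin made in E. coli keeps both RNA and DNA through boiling in SDS, electrophoresis and electro-elution. In that state it shifts only part of a plasmid probe, but after RNase it shifts all of it. Various RNA-binding proteins carry RNA over, though survival through SDS and masking of DNA binding are established only for coilin. Check yours as follows.

1. Divide one stock in two. Digest one portion for 30 minutes at 37°C before it meets the DNA, starting with 0.5 units of RNase A and 20 units of RNase T1 per 500 ng of protein and adjusting as needed. Incubate the other without enzymes.
2. Run both against the same plasmid on one gel.
3. Add a lane of plasmid with just the RNases, since RNase A can bind DNA. Add another of digested protein without plasmid, since bacterial DNA survives the digest and could pass for a shift.
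4. Confirm that the digested protein is still dissolved and shows no RNA on stained agarose. A negative result depends on this, because RNase precipitates some proteins and leaves RNA on others. After removing digestion products, use an A260/280 of about 0.5–0.7 as a rough guide, remembering that DNA raises it too.
5. If digestion fails, try anion exchange, or else on-column washes with 4–8 M urea and then refolding. Each takes most RNA off at least one other protein. Repeat the checks afterwards.

You may wonder why RNA gets in coilin's way. It might occupy the surface that DNA needs, but the mechanism isn't established, and you would run the same lanes whatever it proved to be. Write "poor DNA binder in this assay" only if soluble, RNA-free protein still barely shifts the plasmid.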